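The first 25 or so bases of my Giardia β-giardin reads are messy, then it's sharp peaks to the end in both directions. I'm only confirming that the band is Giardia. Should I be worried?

No, that's normal. The first 20 to 40 bases of a Sanger read are usually poor because the shortest fragments don't separate well in the capillary. Sharp peaks from there to the end in both directions mean that your PCR, cleanup and sequencing have all worked, and there's no need to repeat anything.

Trim the messy start from each read, by eye or with a quality cutoff of about Q20. Reverse complement the reverse read, align it with the forward read and make a consensus. Each read should cover the stretch lost from the start of the other, so you'll recover nearly the whole product. Settle any disagreements by looking at the traces, and remove the primer sequences from both ends, since they reflect your oligos rather than the parasite.

Then run the consensus through BLASTn against the NCBI nucleotide database. You should see top hits to Giardia β-giardin, typically at 98 to 100% identity across nearly the full length. They may be labelled G. duodenalis, G. intestinalis or G. lamblia, which are all names for the same species. If you don't have assembly software to hand, searching each trimmed read separately is enough to confirm the band.

Keep the original .ab1 files and note the accession number, identity and coverage of the best match. The same reads will usually give you the assemblage if anyone asks later.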